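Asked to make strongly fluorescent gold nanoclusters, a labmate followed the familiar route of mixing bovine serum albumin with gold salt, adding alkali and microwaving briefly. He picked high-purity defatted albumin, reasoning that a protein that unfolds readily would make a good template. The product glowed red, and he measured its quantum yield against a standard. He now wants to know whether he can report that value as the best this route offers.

Reporting it that way would understate what the route can do, because about a quarter more yield is probably available. Alkali and heat unfold ordinary and defatted albumin to much the same extent, so his choice gained him little. It also cost him the bound fatty acids that help the clusters emit, perhaps by stiffening their surroundings, although that explanation is unproven.

He was right about purity, which has the largest effect. For use straight from the bottle, he should order ≥98% albumin that retains its fatty acids. For maximum yield, he should supplement his present albumin with six equivalents of palmitic acid, a mass equal to 6 × albumin mass × 256/66,400, delivered in ethanol.

Since this works even just after the clusters have formed, one fresh synthesis can settle the matter. He can split it four ways, supply 0, 1, 2 and 6 equivalents in identical volumes of ethanol, and repeat his yield measurement on all four together. A steady rise would confirm the effect for his lot, which cannot be taken for granted.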